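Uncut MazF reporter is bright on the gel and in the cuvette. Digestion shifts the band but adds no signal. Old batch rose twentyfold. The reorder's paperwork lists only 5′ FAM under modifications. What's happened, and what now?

The reorder was almost certainly made without its quencher. An oligo carrying only FAM is fully bright from the start, so cutting it changes its size but has no quenching to relieve. The band shift suggests that your MazF is working.

Compare the paperwork with the old batch's specification and with the order you submitted, looking for a 3′ quencher such as BHQ-1 or Iowa Black FQ. Ask the supplier for the mass spectrum if it wasn't included, since a missing quencher leaves the oligo several hundred daltons lighter than the intended design. If you requested it and they left it off, they should remake it free. Otherwise, reorder by copying the old specification exactly, including which positions are RNA and which are DNA, and ask for HPLC purification. Adding a quencher to the existing stock isn't practical.

If any old reporter remains, read both batches at the same concentration and settings, with and without MazF. The new one, uncut, should be roughly as bright as the old one fully digested. There is no need to hold up the order for this.

Meanwhile, you have a usable gel substrate. Stop timed samples in formamide loading buffer, heat them, and run them on a 20% urea gel beside a no-enzyme control. Fraction cleaved is the product intensity divided by the sum of product and uncut bands. Use Orange G or keep tracking dyes in a spare lane, because the blue dyes can mask short fluorescent fragments.

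When the replacement arrives, check that a complete digest gives about the old twentyfold rise before aliquoting it, and save the full specification for future orders. Do that check in the cuvette, since even a good BHQ-1 reporter can look bright on a urea gel.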